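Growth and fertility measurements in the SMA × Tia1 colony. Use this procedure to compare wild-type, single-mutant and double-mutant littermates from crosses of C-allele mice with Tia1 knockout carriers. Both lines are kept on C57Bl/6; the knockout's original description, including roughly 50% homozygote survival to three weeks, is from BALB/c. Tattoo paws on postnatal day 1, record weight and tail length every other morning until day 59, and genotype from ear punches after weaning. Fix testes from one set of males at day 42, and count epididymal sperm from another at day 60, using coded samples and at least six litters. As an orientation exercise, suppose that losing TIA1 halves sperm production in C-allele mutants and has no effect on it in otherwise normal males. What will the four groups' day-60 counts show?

Let's walk a pup through the procedure. It meets a tattoo needle and ink, repeated handling, a balance, a ruler and an ear punch. C-allele mutants are prone to necrosis of the tail and ears, and TIA1 restrains inflammatory signalling, so small injuries might bother double mutants more. But to shift sperm counts twofold, these brief, local insults would need to cause sustained systemic illness, which is unlikely. Fixative touches only the separate day-42 males.

Next we ask who survives to be counted. Losing knockouts before genotyping could leave an unusually robust subset. However, the 50% figure comes from BALB/c, and we can't carry it over to C57Bl/6. Even if pups die, hiding a twofold effect would require heavy losses closely tied to their future sperm production. That seems unlikely, and our tattoo records and genotype ratios would reveal substantial losses.

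Finally, by day 60 sperm have had time to reach the epididymis, so counts should broadly follow production. Low SMN itself impairs testis development, which means we must compare double mutants with their C-allele littermates.

We should see similar counts in wild-type and Tia1-only males, a substantially lower count in C-allele mutants, and about half of that lower count in double mutants. If wild type is W and the C-allele baseline is C, the four groups read roughly W, W, C and C/2.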